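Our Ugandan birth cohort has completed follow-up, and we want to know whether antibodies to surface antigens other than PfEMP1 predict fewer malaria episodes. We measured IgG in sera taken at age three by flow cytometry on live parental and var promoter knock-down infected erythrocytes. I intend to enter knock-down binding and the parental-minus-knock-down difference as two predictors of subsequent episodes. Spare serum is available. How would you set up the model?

Fix the predictors first. Something like half of knock-down binding may be directed at PfEMP1 that escaped suppression, so protection associated with PfEMP1 could be credited to other antigens.

Rerun the spare serum with a matched SBP1 knockout or, lacking one, lightly digested knock-down cells. Prepare these with TPCK-treated trypsin at 10 µg/mL for 15 minutes at 37 °C, followed by inhibitor and washing. RIFINs are cut at 1 mg/mL but reportedly withstand this hundredfold lower dose, which usually removes PfEMP1. Include mock-treated parent and knock-down, and correct for uninfected-cell and naive-serum backgrounds.

Writing P for the parent and T for the new baseline, **enter P − T as PfEMP1 binding and T as other binding**. Fit episode counts by negative binomial regression, allowing for exposure and time at risk. Keep your original predictors for a sensitivity analysis.

The leftover protein has only been inferred, so first check for a plateau over 0, 5 and 10 µg/mL and blot for RIFIN and STEVOR survival. Trypsin cannot correct for resistant PfEMP1, and an association with T implicates no particular family.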